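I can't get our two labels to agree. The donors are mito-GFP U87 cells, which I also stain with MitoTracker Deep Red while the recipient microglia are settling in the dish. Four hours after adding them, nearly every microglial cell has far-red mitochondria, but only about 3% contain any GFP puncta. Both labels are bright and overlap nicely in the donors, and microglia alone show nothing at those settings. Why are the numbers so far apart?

Most of the far-red signal is probably dye that has left the U87 cells and stained the microglia's own mitochondria. You stain just before mixing, and donors keep releasing dye for hours after rinsing, however well the labels overlap. Matrix-targeted GFP travels only with mitochondrial material.

The 3% is therefore your better estimate. It could be somewhat low, because small puncta are easily missed and GFP is quenched in lysosomes, but neither readily explains labeled mitochondria in nearly every cell.

For a quick test, collect four-hour medium from stained donors, spin it, filter at 0.1 µm and put it on microglia for four hours. Far-red networks without GFP confirm leakage. A negative result still leaves dye exchange at cell contacts possible.

Next time, omit MitoTracker, label the microglia with CellTrace Violet and score GFP puncta in confocal stacks at 4 and 24 hours. Set thresholds using microglia cultured with GFP-negative U87 cells. If you want both labels, less dye and extra washes alone are unlikely to be enough. Stain the day before, wash extensively, rest the attached donors in dye-free medium for about 24 hours and wash twice at harvest. U87 cells may need a different interval, so repeat the medium test and check that donors stay bright.

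Since microglia eat debris, add LAMP1 staining to identify puncta in lysosomes, and anti-GFP to recover quenched signal. If your microglia are rodent, a human-specific mitochondrial antibody provides an independent check.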